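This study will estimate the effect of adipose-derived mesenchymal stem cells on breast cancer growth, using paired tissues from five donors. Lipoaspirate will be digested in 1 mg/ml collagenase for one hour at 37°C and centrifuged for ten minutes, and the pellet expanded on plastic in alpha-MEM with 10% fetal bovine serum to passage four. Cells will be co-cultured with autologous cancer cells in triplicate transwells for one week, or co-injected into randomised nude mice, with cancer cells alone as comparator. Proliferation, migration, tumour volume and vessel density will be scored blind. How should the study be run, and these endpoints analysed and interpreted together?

What differs between the arms besides stem cell signalling? Co-injection adds cells, so I wonder whether their bulk could pass for tumour growth. A million cells occupy only a few cubic millimetres, roughly, and these cells usually dwindle after injection. That could affect the earliest measurements, but hardly a sustained difference between tumours of hundreds of cubic millimetres.

Transwell co-cultures also contain more cells consuming medium, which won't cancel against cancer cells alone. With regular feeding and subconfluent cultures, I expect this to be small, and it would tend to understate stimulation.

I would run the study as planned, confirming stromal and cancer cell identities and matching cancer cell number, medium, injection volume and matrix between arms. I would measure migration over a short interval with equal numbers of reseeded cancer cells, and vessel density by mouse CD31 in viable tumour. Each endpoint should be analysed as a within-donor contrast across five donors, with wells and mice nested within donor, log tumour volume over time as the primary outcome, and take rate reported. Concordant increases would support growth promotion, with transwell effects implicating soluble factors. Growth and vessel increases confined to mice would suggest a vascular or contact-dependent effect without proving that mechanism.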